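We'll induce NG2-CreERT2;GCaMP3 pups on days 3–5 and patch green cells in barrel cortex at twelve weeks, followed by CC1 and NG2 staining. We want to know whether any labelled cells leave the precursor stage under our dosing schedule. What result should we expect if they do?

You are reading stage from a profile that several stages share, which causes trouble when the conclusion requires telling them apart. A linear I–V curve with CC1+/NG2− staining fits both premyelinating and myelinating oligodendrocytes. Because GCaMP3 fades during maturation, the ones you can see will mostly be premyelinating, and a claim about myelin would be unsafe.

Your question, though, is whether any cells have moved beyond being precursors, and either stage answers yes. Missing the dimmest cells cannot undo that finding.

Expect some green cells to be linear and CC1+/NG2−, alongside NG2+/CC1− precursors with rectifying curves and sodium currents. Run the experiment as it stands, and take the first group as evidence of differentiation.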